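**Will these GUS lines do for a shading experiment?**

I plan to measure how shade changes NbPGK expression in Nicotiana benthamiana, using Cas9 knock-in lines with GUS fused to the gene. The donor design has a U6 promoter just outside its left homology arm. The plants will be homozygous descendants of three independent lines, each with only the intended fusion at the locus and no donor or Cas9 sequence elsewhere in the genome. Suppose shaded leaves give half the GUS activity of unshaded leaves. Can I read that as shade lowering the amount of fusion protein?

**Best answer**

Yes. Use the lines you have and analyze them as you would any reporter lines.

Donor layout matters while you are trying to obtain a knock-in. In transient assays at NbPGK in infiltrated N. benthamiana leaves, U6 at the donor's right end raises reporter signal about fourfold, while U6 at the left end gives no detectable gain. Someone choosing a donor should therefore compare both ends with a promoterless version before giving up on the promoter.

Your plants are past that stage. They inherit the finished fusion in every cell and contain no donor, U6 add-on or Cas9. Whether the promoter helps by opening the donor duplex or by protecting an arm, there is nothing left for it to act on. Shaded and unshaded siblings carry the same allele, however efficiently it was first made.

The usual procedure applies:

1. Sow the three lines together and grow them to the same stage.
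2. Randomly assign plants within each line to shade or normal light, keeping watering and temperature alike.
3. Harvest leaves of matching age at the same time of day, and freeze them promptly.
4. Extract soluble protein and measure GUS activity with the fluorogenic substrate MUG, taking rates from the linear part of the reaction.
5. Subtract the assay blank, convert fluorescence with a 4-MU standard curve, and divide by the amount of protein in the reaction.
6. Compare shaded with unshaded plants within each line, counting plants as replicates, and report the ratio with its confidence interval.

If the ratio comes out at one half, report that shade halves NbPGK-GUS activity per unit protein, which is your measure of fusion abundance. Go ahead and sow the three existing lines.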